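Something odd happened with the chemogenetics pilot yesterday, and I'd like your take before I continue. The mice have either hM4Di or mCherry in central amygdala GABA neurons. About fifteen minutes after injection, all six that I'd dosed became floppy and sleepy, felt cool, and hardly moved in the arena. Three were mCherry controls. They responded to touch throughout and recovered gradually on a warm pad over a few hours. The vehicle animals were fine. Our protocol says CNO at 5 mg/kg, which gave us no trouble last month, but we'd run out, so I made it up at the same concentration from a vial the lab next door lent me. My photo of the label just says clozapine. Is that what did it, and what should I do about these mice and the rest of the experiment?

Yes, almost certainly. Clozapine is the active antipsychotic, whereas CNO is its N-oxide, of which only a small fraction converts back to clozapine. At 5 mg/kg, clozapine can cause sedation, low muscle tone and hypothermia, and it is roughly 50 to 500 times the usual chemogenetic dose. The affected mCherry mice and normal vehicle animals fit a drug effect independent of hM4Di.

1. Tell your vet and PI today. Check the six mice's temperature, weight, hydration, activity and fecal output daily for several days, since clozapine can slow the gut. Offer moist food on the cage floor. Full recovery is likely, but renewed lethargy, coldness, a swollen abdomen or seizures needs immediate veterinary attention.
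2. Write down the doses, timing, signs and care given. Because this was a different drug from the approved one, ask about reporting it to your animal care committee as a deviation and adverse event.
3. Label and set aside the solution so nobody uses it. Confirm the vial's identity from its catalogue number, and recheck your dilution and solvent.
4. Exclude yesterday's dosed sessions, since sedation masks any chemogenetic effect. The vehicle data remain usable, but can't replace concurrent controls in a repeat.
5. With veterinary agreement, reuse the mice after at least a week, once weight and activity are normal. Their arena exposure may affect novelty-based anxiety measures, so use a different test or arena and record their history.
6. Order fresh CNO and resume your approved dose, adjusting for the salt form if it differs. Try a couple of mCherry mice first and watch activity and temperature for an hour, then run both virus groups with drug and vehicle counterbalanced.

I would stay with CNO, since it worked last month. If supply remains a problem, deschloroclozapine at about 0.1 mg/kg or clozapine at 0.01 to 0.1 mg/kg are reasonable alternatives, but either needs an amendment and its own pilot with mCherry controls. In future, have a second person check any borrowed vial against the protocol.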